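A blood analyser's job is to sort white cells into types, and some do it by staining the enzyme myeloperoxidase. Neutrophils shed this enzyme during isolation, however, so some pale enough to be called monocytes. Their reported number falls although they remain in the sample.

Fly geneticists meet a related difficulty when mapping stress in larval tissue. After a long pulse of induced killing and a recovery period, their reporter is depleted in dying cells, probably by the death process, and the response seems confined to survivors. In both procedures, what is done to the cells changes their detectability.

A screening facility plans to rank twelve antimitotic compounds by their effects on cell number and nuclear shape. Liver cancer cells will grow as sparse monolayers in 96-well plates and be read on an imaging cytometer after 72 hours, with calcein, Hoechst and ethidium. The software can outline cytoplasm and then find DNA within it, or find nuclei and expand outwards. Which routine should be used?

The routines differ in which signal a cell must retain to be counted. If treatment can extinguish that signal, the strongest responses disappear from the record. Starting from nuclei makes Hoechst as indispensable as the enzyme or the fly reporter. A compound that suppressed it would rank too high for cell loss and too low for nuclear damage, while fragments could split one cell into several.

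These compounds are untested, but the risk has a precedent. At high concentration, FDI-6 can leave about half of renal carcinoma cells without a Hoechst-visible nucleus, through an unknown cause, and a dead-cell dye may not identify them. Choose the routine that starts from cytoplasm. Add ethidium-positive cells, and inspect transmitted light, since calcein can be dim too. Check totals against blinded manual counts for each compound, and report the fractions with absent and fragmented nuclei beside every measure of nuclear shape.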